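A biochemist testing whether a protein binds lipids spotted on a membrane would naturally coat the membrane with blocking protein first, to reduce background. Yet this can wipe out genuine binding, possibly because the bulky blocker covers the tiny lipid heads. Adding blocker and test protein together helps. A routine preparatory step, in other words, can remove what a probe needs to see.

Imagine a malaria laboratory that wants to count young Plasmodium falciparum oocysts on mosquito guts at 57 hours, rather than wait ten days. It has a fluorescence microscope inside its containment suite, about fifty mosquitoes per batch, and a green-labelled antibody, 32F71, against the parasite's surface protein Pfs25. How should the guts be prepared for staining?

The open question is what will touch the target before the probe does. Whatever gets there first may obstruct or remodel the binding site, so that plenty reads as little. Microscopists habitually start with the preservative paraformaldehyde, which would occupy the blocker's place in this story, with the parasite's surface as the lipid spot. An infected batch could be passed as clean. The chemistry differs, however, and here the answer is to omit the step altogether.

This particular antibody apparently cannot recognise the preceding stage, the ookinete, after paraformaldehyde, probably because its binding site changes shape. Nor should it be trusted on fixed oocysts, and uninfected controls would look reassuringly blank throughout. The laboratory should stain whole, unfixed guts in phosphate-buffered saline without detergent, titrating the antibody and starting with 30 minutes at room temperature. After washing, the guts should be examined promptly within containment for round, green-rimmed bodies on their outer surface.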